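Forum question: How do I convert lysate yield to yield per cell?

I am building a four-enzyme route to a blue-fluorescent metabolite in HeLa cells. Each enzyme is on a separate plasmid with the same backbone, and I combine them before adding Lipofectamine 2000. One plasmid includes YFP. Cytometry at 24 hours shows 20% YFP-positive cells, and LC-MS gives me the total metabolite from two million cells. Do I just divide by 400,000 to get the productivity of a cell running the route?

Best answer: That would probably understate productivity, because many yellow cells will be missing an enzyme. Even cells holding thousands of plasmid copies can fail to express them. With four plasmids, expect something like a third of expressing cells to show the full set. You need to count those cells directly.

1. Rebuild so that all four plasmids have distinguishable reporters, leaving your metabolite's blue channel free. If you run out of channels, put the genes on fewer plasmids.
2. Transfect each plasmid alone for compensation or unmixing.
3. Make four fluorescence-minus-one transfections, each missing one plasmid, and use each to place the missing color's gate.
4. Count live singlets passing all four gates. Report this fraction separately from the fraction passing any gate, and use it as the basis for yield per cell.
5. Try both constant total DNA and a full dose of every plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Extra DNA in lipofection tends to harm cells without improving co-expression. Scale the culture from the all-positive fraction.
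6. Sort complete, partial and negative cells, rerun them for purity, and measure metabolite in each group. Plasmid qPCR on whole cells cannot substitute, since it only shows that DNA is present.

For the sample you already have, use:

Complete fraction = YFP fraction × c / [c + q(1−c)].

Here c is the complete share of expressing cells, and q is the yellow share of partial cells, between 1/4 and 3/4 if the plasmids behave alike. Assuming c = 1/3 gives about 160,000 to 270,000 complete cells. If only those make product, productivity is about 1.5 to 2.5 times your figure.

Call this a derived estimate. Support for that c is limited to one cell line under unoptimized conditions. Better transfection could raise it and dim reporters could mask it, so measure yours with a parallel four-color transfection.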